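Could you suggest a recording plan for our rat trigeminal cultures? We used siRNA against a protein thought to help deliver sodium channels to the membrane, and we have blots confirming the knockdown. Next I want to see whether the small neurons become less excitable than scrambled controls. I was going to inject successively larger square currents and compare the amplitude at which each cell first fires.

Pair those squares with ramps in each neuron. Fewer channels may suffice for a sudden stimulus yet fail when gradual charging inactivates some of them.

Fix ramp duration at 1 s and climb in 10 pA increments, stopping at reliable firing or 1 nA. A silent ramp is data whenever squares still evoke spikes, so score a nonresponder with rheobase censored at 1 nA. Then tally spikes at one, two, three and four times square-pulse rheobase. I am extrapolating from chronically depolarized neurons, so compare both readouts in your own cultures.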